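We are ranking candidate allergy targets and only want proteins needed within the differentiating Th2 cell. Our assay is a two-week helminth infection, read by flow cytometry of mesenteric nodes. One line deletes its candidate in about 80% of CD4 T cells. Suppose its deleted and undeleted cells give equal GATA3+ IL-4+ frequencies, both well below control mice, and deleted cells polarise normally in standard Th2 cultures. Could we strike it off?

That decision would lean on a few normal cells whose performance depends on the many mutants around them. In a response sustained by the responders' own secretions, an internal defect in the majority can become an external shortage for everyone else. Two groups can then fail equally for different reasons.

Your deleted cells might fail because they need the protein, while the escapers fail, probably, because too little IL-4 is being made. The culture can't resolve this, since the IL-4 you add may bypass a requirement that exists in the animal. You could be discarding exactly the kind of target you want.

Such a result would leave an intrinsic requirement open, so keep the candidate until it has been tested in mixed chimeras. Transplant equal amounts of congenically distinct mutant and control marrow into irradiated hosts, bringing the expected competent fraction to 60%. Challenge after at least eight weeks and compare donors within each animal. Retain the target if mutant cells stay impaired beside responding controls. If both are weak, try a smaller mutant share. Strike it off only if both respond normally.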